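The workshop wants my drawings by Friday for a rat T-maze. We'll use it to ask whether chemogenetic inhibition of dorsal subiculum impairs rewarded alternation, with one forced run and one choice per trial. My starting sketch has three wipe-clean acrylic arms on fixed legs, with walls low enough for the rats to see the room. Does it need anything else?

A fixed T is the usual build, but it misses this deficit, apparently because inhibited rats exploit the arms' own cues. Wiping leaves texture and appearance intact. Turning the maze between sample and choice reveals the impairment.

We'll pretrain stationary and rotated versions. On rotated trials we'll lift the rat out, turn the maze unpredictably by 90° or 180° either way, block north, restart from south, and reward the room location opposite the sample.

I'm ordering four matching arms on a central bearing, with stops every 90° and movable barriers.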